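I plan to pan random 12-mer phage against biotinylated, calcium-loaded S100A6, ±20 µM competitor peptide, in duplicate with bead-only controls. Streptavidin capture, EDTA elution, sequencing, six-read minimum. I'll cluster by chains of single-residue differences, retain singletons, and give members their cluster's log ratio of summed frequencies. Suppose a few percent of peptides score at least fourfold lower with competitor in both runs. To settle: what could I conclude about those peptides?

I first wonder whether chaining could merge unrelated peptides and give them a score they haven't earned. There are about 4 × 10^15 possible 12-mers, each with only 228 single-residue neighbours. Even among a million recovered sequences, the chance of a given peptide having an unrelated neighbour is roughly one in ten million. Library bias and motif selection would raise that, but hardly enough to build chains. Clusters should mostly be one clone plus its sequencing errors, so summing them is sensible.

Counting noise could produce some fourfold drops near the six-read minimum, but it is unlikely to do so for the same few percent of peptides twice. Streptavidin or bead binders should be indifferent to competitor, and the bead-only controls will flag them.

I would conclude that these peptides, provided they are not prominent in the bead controls, are good candidates for binding S100A6 at the competitor's site or one coupled to it. Their release by EDTA is consistent with calcium-dependent binding. I would count each cluster as one hit, since its minor members are not independently demonstrated binders. The ratios measure relative sensitivity to competition, so affinities would require direct binding measurements on synthetic peptides.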